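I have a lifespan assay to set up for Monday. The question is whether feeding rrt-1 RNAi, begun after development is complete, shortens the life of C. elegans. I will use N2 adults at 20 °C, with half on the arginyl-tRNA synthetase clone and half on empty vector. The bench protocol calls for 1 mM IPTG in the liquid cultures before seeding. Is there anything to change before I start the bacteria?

Seeing rrt-1 next to 1 mM makes me pause. That dose is a poor choice for asking whether gcn-2 mutants are more sensitive than wild type. The two die about equally early there, whereas at 0.25 mM the mutants fall short of wild type by around a tenth. If I were making that comparison, I would lower the IPTG.

But I have only N2. My comparison is between RNAi and empty vector, and there is no gap between genotypes for strong induction to conceal. Full induction of this clone sharply shortens wild-type life, which is exactly the effect I am being asked to detect. A second dose would double the picking to answer a question outside this job.

I do need the control culture induced identically, the worms matched in age, and about 100 adults per group spread over several plates. I will score both groups on the same days, censor any worms that crawl off, and compare the curves with a log-rank test. The protocol stands, and I will induce both cultures at 1 mM.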